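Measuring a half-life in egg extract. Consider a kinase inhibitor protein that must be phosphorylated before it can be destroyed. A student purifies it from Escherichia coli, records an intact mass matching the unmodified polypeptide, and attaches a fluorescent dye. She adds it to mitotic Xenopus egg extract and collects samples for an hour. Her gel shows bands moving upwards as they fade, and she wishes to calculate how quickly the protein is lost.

The history of a substrate determines whether it needs pretreatment. Proteins translated in reticulocyte lysate may arrive already phosphorylated and reach a protected, hyperphosphorylated form too soon, which warrants comparison with a portion treated with phosphatase beads. Here the protein was purified from bacteria and its mass shows no phosphates, so there is nothing to remove. The student should proceed directly. She sums the fluorescence of all forms, normalises to time zero, and fits the decay, allowing for any lag or plateau. For an exponential phase with rate constant k, the half-life is ln(2)/k.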